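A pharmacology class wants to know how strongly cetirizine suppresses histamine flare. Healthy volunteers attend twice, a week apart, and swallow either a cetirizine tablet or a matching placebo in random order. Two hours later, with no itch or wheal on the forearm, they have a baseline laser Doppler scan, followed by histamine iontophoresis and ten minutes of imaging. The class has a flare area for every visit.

Subtract each volunteer's placebo area from their cetirizine area, and report the mean difference with its confidence interval.

Extra controls become necessary when a pretreatment is injected into the skin. Even without itch or wheal, 100 µl of saline gives about 3 cm² of flare, and 1 mg of furosemide roughly doubles that. Laboratories differ on this, so anyone injecting should first image the pretreatment alone. Here the drug was swallowed, and no needle or fluid disturbed the site. There is no injection flare to subtract, and the ordinary paired comparison stands.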